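The strength of a treatment often depends on how long the recipient has known it. A drug that blocks acidification inside cells may barely alter the final yield of a virus if supplied throughout infection, yet reduce it steeply if introduced during rapid replication. Cellular compensation is one possible explanation.

Likewise, a gene-silencing RNA built into the microbe Schizochytrium represses its target better on the first day of culture than on the fourth, possibly because the host cannot amplify the signal. Early performance overstates what comes later.

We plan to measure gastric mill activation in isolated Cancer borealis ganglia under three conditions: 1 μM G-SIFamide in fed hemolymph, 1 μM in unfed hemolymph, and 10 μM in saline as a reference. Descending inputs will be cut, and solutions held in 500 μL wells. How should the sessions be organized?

All three conditions use one stimulus, so in any sequence only the first is new. Later applications, like the aged culture or the ever-present drug, would understate its power. Leading with the reference could make both hemolymph mixtures seem inactive.

These cases share only a pattern, and the ganglion's mechanism is unknown. Each of the three treatments suppresses subsequent gastric mill activation for hours, and continued pyloric acceleration is no evidence of recovery. Form three randomized groups, giving each ganglion one 15-minute peptide application. Compare rhythmic fractions between groups, using inferior cardiac bursts of at least a second as the marker instead of strict lateral and dorsal gastric alternation.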